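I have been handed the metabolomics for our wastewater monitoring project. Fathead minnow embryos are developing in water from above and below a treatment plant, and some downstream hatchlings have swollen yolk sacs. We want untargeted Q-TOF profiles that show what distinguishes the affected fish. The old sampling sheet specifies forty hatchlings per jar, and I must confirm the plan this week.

What would forty fish buy me? Supposedly coverage, but a lone zebrafish larva can supply as many filtered features as ten on a sensitive Q-TOF. Ion suppression or saturation might explain that, though neither is established. The cost is clearer: once I grind swollen and healthy fish together, I cannot recover whose metabolites were whose.

Laboratories disagree about the coverage, and minnows are another species. I will therefore begin with tubes holding one, two and ten spare hatchlings. Each gets freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. I will compare them after blank, dilution and precision filtering, because most raw peaks may be discarded. I must also look for the compounds we care about, since equal totals can hide different lists.

Unless singles clearly fall short, the new sheet will specify one photographed, scored fish per tube and 8–12 per site, covering both appearances. Leftover upstream fish will provide a pooled reference diluted to one fish equivalent. Then I can color a principal component plot by swelling and see whether affected individuals separate.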